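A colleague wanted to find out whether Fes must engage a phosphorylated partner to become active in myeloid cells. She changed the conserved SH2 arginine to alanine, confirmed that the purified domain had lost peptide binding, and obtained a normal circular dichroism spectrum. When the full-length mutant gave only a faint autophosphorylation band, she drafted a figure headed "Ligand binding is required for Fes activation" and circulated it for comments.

Overlay ligand-free ¹H-¹⁵N HSQC spectra of the normal and alanine-substituted domains, collected under matched conditions, and locate every moved or vanished peak on the active Fes structure. The heading depends on this check, because a pocket substitution can alter the kinase-activating face while circular dichroism stays normal. With no peptide in either tube, differences cannot reflect lost binding. If that face is spared, her interpretation gains support. If it is affected, damage is possible though unproven, and the heading should read "An intact SH2 pocket is required for Fes activation".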